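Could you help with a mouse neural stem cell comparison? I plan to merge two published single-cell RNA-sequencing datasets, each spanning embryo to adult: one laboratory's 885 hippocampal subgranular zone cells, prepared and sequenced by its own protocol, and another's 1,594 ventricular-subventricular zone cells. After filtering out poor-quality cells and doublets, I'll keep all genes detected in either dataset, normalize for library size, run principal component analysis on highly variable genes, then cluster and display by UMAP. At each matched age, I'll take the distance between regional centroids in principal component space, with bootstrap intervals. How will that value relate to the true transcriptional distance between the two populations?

Let's write the measured separation as a biological vector plus a laboratory vector. Every hippocampal cell comes from one protocol and every ventricular cell from the other, so we only ever see their sum.

Could the laboratory term be negligible? It would have to be well below the regional difference, yet these are closely related stem cells. Dissociation stress, capture efficiency, ambient RNA and annotation can shift many genes by comparable amounts. Library-size normalization removes overall scale but leaves gene-specific biases. Keeping genes detected in either dataset also admits artificial on/off differences, which variable-gene selection and PCA will favour.

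Bootstrapping just gives us a tight interval around the biased value. Batch integration cannot resolve it either, because removing laboratory also removes region.

So we should expect the distance to overestimate the true one, possibly by a lot. It isn't a strict upper bound, since the vectors could partly oppose, but across many genes they are more likely to add distance. We can restrict to shared genes, gauge the offset using cell types common to both original datasets, such as microglia, and compare developmental changes within each dataset. A defensible regional distance needs both regions processed under one protocol.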